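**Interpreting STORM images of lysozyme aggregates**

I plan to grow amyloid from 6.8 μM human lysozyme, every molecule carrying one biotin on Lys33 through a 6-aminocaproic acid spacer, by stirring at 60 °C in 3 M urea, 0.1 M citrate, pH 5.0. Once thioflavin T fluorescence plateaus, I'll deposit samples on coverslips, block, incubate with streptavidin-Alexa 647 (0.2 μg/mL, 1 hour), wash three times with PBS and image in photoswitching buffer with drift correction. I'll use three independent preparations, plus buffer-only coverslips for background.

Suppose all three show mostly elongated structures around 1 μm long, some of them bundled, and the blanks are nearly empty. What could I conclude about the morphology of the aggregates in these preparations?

STORM locates the streptavidin dyes to within a few tens of nanometres, so a structure 1 μm long is well resolved and its elongated shape is easy to distinguish from a compact clump. Drift correction guards against spots being smeared into streaks, nearly empty blanks show that the coverslip and staining reagents aren't creating the structures, and agreement among three preparations shows that the result is reproducible.

Since detection depends on biotin, could packing into fibrils bury Lys33 and hide the aggregates? Severe burial would give faint, scattered localizations or empty fields despite a strong thioflavin T signal, whereas you would be seeing traceable structures. Every molecule carries a biotin on a spacer, and amyloid stacks about one molecule every 0.5 nm, giving roughly 2,000 biotins per micrometre of protofilament. Labelling just a few percent of them would outline a fibril. For burial to reverse the picture, a major population of a different shape would have to conceal nearly all its biotins while the tightly packed fibrils stayed accessible, and nothing here suggests that.

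The fine dimensions are limited by the method. Individual amyloid fibrils are typically around 10 nm wide, so their apparent width will mainly reflect localization precision and the size of streptavidin, and you won't reliably count the strands within a bundle. The lengths describe the material as deposited, after any breakage during stirring.

You could conclude that these conditions reproducibly yield aggregates that are predominantly elongated and fibrillar, about 1 μm long, with some associated into bundles. Together with the thioflavin T response, that supports describing them as amyloid-like lysozyme fibrils.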